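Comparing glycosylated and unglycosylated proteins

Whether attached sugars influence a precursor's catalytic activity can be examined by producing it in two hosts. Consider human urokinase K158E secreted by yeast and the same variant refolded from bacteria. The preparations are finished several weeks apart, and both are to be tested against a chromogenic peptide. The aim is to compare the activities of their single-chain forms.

Keep each preparation in 10 mM benzamidine from the completion of purification, strip out the inhibitor by size exclusion just before every session, and measure immediately. Refrigeration alone is inadequate. Despite its plasmin resistance, K158E undergoes slow cleavage after residue 158, seemingly by urokinase itself. The resulting enzyme passes for intrinsic activity, so a difference in age can resemble an effect of glycosylation. Because the supporting evidence is limited and extended protection has not been demonstrated, track each preparation against its fresh rate and reject it if activity rises beyond experimental scatter.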